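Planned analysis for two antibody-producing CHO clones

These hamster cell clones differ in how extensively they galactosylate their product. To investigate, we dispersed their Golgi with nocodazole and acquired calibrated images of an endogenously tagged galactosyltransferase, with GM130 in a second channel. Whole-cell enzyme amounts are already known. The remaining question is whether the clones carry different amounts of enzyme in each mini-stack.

**Rationale.** Dispersed objects may contain two stacks. Where half do, as appears possible in endothelial cells, averaging by object overstates stack content by about half. Unequal pairing could thus create a false difference between clones. Whole-cell totals need no adjustment.

**Calculation.** GM130 objects will be segmented after deconvolution, with adjoining pairs left intact. Electron microscopy will supply each clone's single-stack length, l, since the endothelial value of about 0.6 μm may not transfer. An object of length L will contribute n = max(1, round(L/l)) stacks. Its integrated enzyme fluorescence, less background, will be converted to copies. The endpoint for each cell is total copies in these objects divided by total n.

**Validation.** Support for pairing is uneven between laboratories, and its frequency in our clones is unknown. We will look for paired stacks in the micrographs and state each clone's measured dimer fraction. Objects scored above two will be inspected. Should dimers lack roughly twice the monomer content, the two classes will be presented individually. The comparison will be repeated with monomers alone and across plausible unit lengths and thresholds.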